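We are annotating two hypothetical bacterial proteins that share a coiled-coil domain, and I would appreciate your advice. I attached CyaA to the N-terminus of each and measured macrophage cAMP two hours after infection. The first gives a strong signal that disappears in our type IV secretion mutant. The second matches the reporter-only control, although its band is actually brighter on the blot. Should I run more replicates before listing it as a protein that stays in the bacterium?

List it as inconclusive and move CyaA to its C-terminus, because more replicates would repeat any obstruction caused by the tag. Proteins sharing a domain can prefer opposite orientations, and a bright band does not establish deliverability. Keep your promoter and backbone, remove the candidate's stop codon, and confirm expression. Then assay both versions in wild type and mutant alongside your controls. A reproducible, secretion-dependent rise from either supports delivery. If both are expressed but negative while controls work, write "translocation not detected in either orientation at two hours".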